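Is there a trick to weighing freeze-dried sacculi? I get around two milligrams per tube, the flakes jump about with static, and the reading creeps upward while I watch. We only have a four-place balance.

The best trick is to weigh more at once and dispense it as a suspension. At 2 mg, the last digit on your balance is already 5%, and real repeatability is often worse. Pool replicate tubes to get 10 to 20 mg, weigh once, and suspend in water at 10 mg/mL. Sonicate briefly in a bath and vortex before each aliquot, because sacculi settle.

The upward creep is most likely moisture uptake, although static also causes drift. Cap the tubes straight off the dryer and let them reach room temperature in a desiccator. Then weigh them closed: if the creep stops, it was water, and if the reading shifts as your glove approaches, it is static.

For the jumping flakes, use an antistatic gun or ioniser, or stand the tube in a foil cup, and handle it with metal forceps. Next time, freeze-dry in small preweighed glass vials so you never transfer the powder. Take three readings before and after, and carry an empty vial through as a blank.

If the samples must stay separate, borrow a five-place balance or microbalance, or suspend each in a fixed volume and normalise by muramic acid content after acid hydrolysis. For lysis assays, matching the starting OD is usually enough.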